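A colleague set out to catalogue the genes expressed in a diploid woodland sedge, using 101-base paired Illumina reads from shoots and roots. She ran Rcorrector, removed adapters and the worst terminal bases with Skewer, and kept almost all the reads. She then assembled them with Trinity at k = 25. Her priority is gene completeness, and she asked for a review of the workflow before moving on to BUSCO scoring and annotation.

The assembler here is Trinity, so her gentle trimming is appropriate. Such trimming becomes a problem with SOAPdenovo-Trans at k = 25, where it can cut BUSCO recovery by about half. That program needs corrected reads and a Q15 sliding window, even at the price of nearly a quarter of the data. Trinity is far more tolerant and usually recovers slightly more genes from lightly trimmed input. Cutting harder would give a cleaner assembly at a small cost to her stated goal. She should proceed to scoring and annotation as planned.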